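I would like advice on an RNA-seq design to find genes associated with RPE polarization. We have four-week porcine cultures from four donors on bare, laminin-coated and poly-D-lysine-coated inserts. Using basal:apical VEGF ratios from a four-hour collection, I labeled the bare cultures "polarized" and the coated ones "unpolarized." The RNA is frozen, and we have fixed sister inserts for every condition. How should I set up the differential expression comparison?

Correctly polarized RPE on a coating can yield equal or mainly apical VEGF over four hours. Your labels may therefore separate coated from bare cultures without separating polarity at all, and you would report responses to the surface as polarity genes. Check the labels before paying for libraries.

1. Cryosection the sister inserts at 10 µm, stain nuclei and the basolateral marker BEST1, and image the cross-sections at about 63×.
2. Measure summed BEST1 fluorescence per signal area on each face. Divide the basolateral figure by the apical figure. A result above one indicates the proper orientation.
3. Replace your labels with this index for each donor and surface, keeping VEGF as a secondary annotation.
4. If every surface scores above one and the differences fall within donor variation, you have no unpolarized group. You can still study coating responses, provided you describe them that way.
5. If the index varies substantially, model expression against it while accounting for donor and surface. Should it simply track surface, these samples cannot separate the two effects, and you will need cultures that differ in polarity on the same coating.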